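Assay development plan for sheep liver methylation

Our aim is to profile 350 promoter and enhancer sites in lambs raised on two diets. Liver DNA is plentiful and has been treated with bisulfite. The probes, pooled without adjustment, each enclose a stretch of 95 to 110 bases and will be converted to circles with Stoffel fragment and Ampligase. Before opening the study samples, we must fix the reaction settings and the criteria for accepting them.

Begin with 5–50 nM dNTPs and a 16-hour fill at 50 °C. Although polymerase kinetics argue for more, higher concentrations can reduce inserts, as empty and chimeric products compete with correct circles.

Because experience elsewhere is mixed, we will verify this on the entire pool, testing 5, 50 and 500 nM at both 50 and 53 °C. Acceptance will rest on sequencing, as library yield includes empty circles. We will shortlist settings by insert fraction and choose the one with the widest target coverage, allowing for roughly half the sites being unusable.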